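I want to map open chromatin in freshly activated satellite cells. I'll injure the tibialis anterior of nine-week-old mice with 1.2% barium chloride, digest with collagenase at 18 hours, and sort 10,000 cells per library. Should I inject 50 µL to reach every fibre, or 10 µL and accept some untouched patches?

Your stimulus is destructive, and you will collect the responding cells soon afterwards. As exposure rises, responders get hurt too, and their condition is read as regulation. Yeast given mating pheromone with sorbitol often die, for unknown reasons, and the dead can look like cells that have switched off one signalling pathway.

Here, wider coverage would buy you thinner libraries from a delayed remnant of the population. Injecting 50 µL causes massive satellite cell loss by 18 hours and postpones division relative to 10 µL, which itself removes about half. The difference fades later, so good regeneration is no reassurance.

Choose 10 µL, delivered along the muscle with a microsyringe. Budget about 1,800 cells per muscle, or six muscles per library, until you have pilot counts. If sections show spared patches, improve needle placement before adding volume.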